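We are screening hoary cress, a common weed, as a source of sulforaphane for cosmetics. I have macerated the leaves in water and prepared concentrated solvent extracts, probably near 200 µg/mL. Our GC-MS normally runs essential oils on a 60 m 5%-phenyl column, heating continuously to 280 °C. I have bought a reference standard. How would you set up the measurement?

Your essential oil program is the first thing to replace. A long column keeps sulforaphane inside while the oven gets hot, and much of it may turn into 3-butenyl isothiocyanate, which you could mistake for a natural cress constituent.

Level the oven off at 150 °C and leave it there until the whole sulforaphane peak has passed. Find that time with your standard, expecting considerably longer than the 14 minutes allowed on a 30 m column. Finish at 280 °C to clean the column. Inject at 225 °C with a 20:1 split, and keep the transfer line at 250–290 °C. Making either colder will not protect the compound in the oven.

Acquire the standard in full scan and plot m/z 113 over the full run. Look beyond the product's sharp early peak, which reflects only inlet damage. Column damage produces a low, wide hump with the same spectrum, leading up to sulforaphane. If it persists, elute cooler. How much different columns lose is uncertain, so this check matters.

Finally, build an internal-standard curve covering your extracts and report free sulforaphane.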